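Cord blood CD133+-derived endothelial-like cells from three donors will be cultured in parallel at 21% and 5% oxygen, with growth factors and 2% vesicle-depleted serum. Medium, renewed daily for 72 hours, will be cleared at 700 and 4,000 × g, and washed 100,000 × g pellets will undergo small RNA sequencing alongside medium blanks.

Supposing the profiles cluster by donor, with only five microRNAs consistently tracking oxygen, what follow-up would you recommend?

Clustering by donor is unsurprising in primary cultures, and because each donor supplies both conditions, a small, consistent oxygen response can still be detected beneath it. The blanks help exclude microRNAs contributed by the medium.

Could the five changes come from cells dying at lower oxygen? That would require appreciably more death at 5%, yet this is close to what endothelial cells experience in the body and well above the oxygen levels that usually injure them. The cultures also receive growth factors and fresh medium daily, while the clearing spins remove detached cells and most large debris. Substantial extra death would probably shift many abundant cellular RNAs together, so it is a poor explanation for just five changes.

The reasonable reading is a modest oxygen response against larger donor differences, with three donors limiting sensitivity. I recommend confirming the five microRNAs by RT-qPCR in paired cultures from additional donors, normalised to microRNAs that were stable in the sequencing. Measure them in the parent cells too, to distinguish altered expression from selective export, and take those that replicate into functional assays.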